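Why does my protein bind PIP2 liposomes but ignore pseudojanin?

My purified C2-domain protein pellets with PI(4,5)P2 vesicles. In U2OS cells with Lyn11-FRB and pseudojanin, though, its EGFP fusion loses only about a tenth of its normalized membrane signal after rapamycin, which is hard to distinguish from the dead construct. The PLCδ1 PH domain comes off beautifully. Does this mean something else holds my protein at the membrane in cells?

Best answer: Possibly, but have you seen how it localizes without Lyn11-FRB? The anchor alone can lower a peripheral protein's membrane signal. Your dead-construct cells would suffer equally, and normalization would relabel whatever remained as 100%. The PH domain shows that depletion worked, but says nothing about your protein's starting state.

1. Do this comparison first, because it matters most. Without rapamycin, image your fusion alone, with Lyn11-FRB, and with the full system. Add a well of free EGFP. Use comparable expression, equal total DNA and the same interval after transfection. Keep the PH domain elsewhere, since it can compete with your protein.

2. Take mean membrane and cytosolic intensities, M and C, and compute L = 100 × M/(M + C). Plot these values without baseline normalization. Also see whether any usual puncta or tubules have disappeared.

3. Work out what total release would look like, using 100 × L(EGFP)/L(baseline). If EGFP scored 16 and your baseline were 48, a third of the signal would remain. From a baseline of 19, about 84% would remain.

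4. If the anchor lowers L, titrate it down or try another tether. Neither fix is guaranteed, so make sure localization returns and rapamycin still releases the PH domain.

5. Recheck your weak result with no anchor at all. Give the fusion about 14 hours with constitutively active 5-phosphatase IV, and compare with inactive enzyme and fusion alone. In companion wells, the PH domain should become cytosolic while a phosphatidylserine sensor stays on the membrane.

Loss confined to the active enzyme supports lipid dependence, although it could reflect failed recruitment, failed assembly or secondary effects. If the anchor proves harmless and your baseline is well above EGFP, your movies stand as a test of short-term retention.

The evidence for this artifact is thin, and finding it wouldn't prove that it caused your flat curve. Oligomerization or membrane insertion could also keep bound protein in place.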